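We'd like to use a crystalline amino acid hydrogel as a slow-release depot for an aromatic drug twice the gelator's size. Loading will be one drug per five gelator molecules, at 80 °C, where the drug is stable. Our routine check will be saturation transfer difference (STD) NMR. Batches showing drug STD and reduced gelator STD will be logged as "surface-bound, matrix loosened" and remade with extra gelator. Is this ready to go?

Best answer: People will ask about heat damage, but your drug tolerates the loading temperature. Look instead at the assumption that cargo and carrier contend for a limited surface. A carrier that continually dissolves and re-forms has no set capacity, and can build cargo into itself.

Your drug could be inside the fibres, despite its size and its exchange with solution. That too can reduce gelator STD, probably because gelator leaves more slowly. You would then mislabel the drug's location and add gelator to a depot that may already be stiffer.

Change the rule, since the same STD drop can come from a firmer, looser or unaffected matrix. Run carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet samples, as drying would precipitate free drug. Broad drug peaks alongside drug STD support incorporation, whereas weak STD without those peaks suggests surface contact. Also measure dissolved gelator, once steady, by fully relaxed proton NMR against a coaxial standard. Consider extra gelator only if the dissolved amount exceeds that in a drug-free gel of equal gelator content and rheology confirms softening.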